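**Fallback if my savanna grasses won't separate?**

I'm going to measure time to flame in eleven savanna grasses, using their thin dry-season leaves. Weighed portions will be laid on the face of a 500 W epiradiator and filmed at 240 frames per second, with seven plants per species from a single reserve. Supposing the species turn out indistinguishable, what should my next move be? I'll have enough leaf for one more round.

**Best answer**

Many would suggest a faster camera, but at 240 frames per second yours is already much quicker than your hands.

The weak point is the intensity of the treatment relative to the specimen. Push anything hard enough and its lag becomes shorter than the uncertainty about when you began pushing. Your leaves would be heating to ignition while you were still laying them down, so distinct species would appear equal, and repeating the procedure would waste your remaining material.

Fine grass can ignite instantly on a 500 W disc, leaving nothing to time. Cut the heating, preferably from the first round. Mount 2-mm wire mesh about 1 cm above the face, aim for 370–400 °C there, and load 0.2 g of 2-cm pieces. Delays should be around 1–4 s. Try your thinnest and thickest leaves first, raise the mesh for immediate flames or lower it for smouldering, and then hold that setting for all eleven species.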